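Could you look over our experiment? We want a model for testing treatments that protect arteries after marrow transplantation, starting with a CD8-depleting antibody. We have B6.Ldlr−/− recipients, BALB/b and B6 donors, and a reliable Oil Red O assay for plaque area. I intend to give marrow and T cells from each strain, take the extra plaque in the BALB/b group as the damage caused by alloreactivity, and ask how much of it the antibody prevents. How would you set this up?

Change how you define the damage, because that extra plaque may never appear. Your grafts also supply the macrophages that form lesions, and BALB strains resist atherosclerosis. BALB/b recipients can end up with less plaque than those given B6 cells even when alloreactive T cells are making things worse. Here is what I would do.

1. Establish the model by comparing BALB/b marrow plus splenic T cells with BALB/b marrow alone. The latter causes little graft-versus-host disease and has identical donor genetics. This choice matters most.

2. Run B6 marrow with and without B6 T cells alongside, solely to check that the effect depends on a mismatch.

3. Give 9 Gy, five million marrow cells and, where assigned, five million T cells. Start eight weeks of western diet on day ten, once the gut has recovered. Budget roughly fifteen mice per group, then use a pilot to settle numbers and confirm similar weights and survival.

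4. Measure plaque in the root and whole aorta. Examine aortic T cells too, since clinical scores, organ histology and blood counts can miss mild responses.

5. Within each donor, subtract mean plaque area without T cells from that with them. Expect an increase for BALB/b and little change for B6, and test the donor-by-T-cell interaction.

6. Measure total cholesterol and lipoprotein fractions. Alloreactivity can raise VLDL, so added plaque need not mean direct arterial attack.

7. Give antibody or isotype control to both BALB/b groups, and ask whether depletion narrows the gap between them. It may also help marrow-only recipients, so some benefit could be unrelated to alloreactivity.

Findings vary between laboratories, and the donor explanation is likely but unproven. Confirm the T-cell effect in your pilot and compare the marrow-only groups. Your conclusions will concern added T cells and early lesions, leaving open whether allogeneic transplantation is worse overall.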